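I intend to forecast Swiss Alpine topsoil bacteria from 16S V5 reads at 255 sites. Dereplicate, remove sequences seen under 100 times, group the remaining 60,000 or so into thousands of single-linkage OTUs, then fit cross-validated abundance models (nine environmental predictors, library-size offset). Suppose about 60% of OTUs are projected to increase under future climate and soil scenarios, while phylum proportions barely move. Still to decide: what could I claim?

Start with what your models predict. With a library-size offset, each estimates an OTU's share of the reads, so an increase says nothing about cell numbers or biomass. It is entirely possible for 60% of OTUs to gain share, provided the others lose an equal total, as when a few dominant types decline and many scarce ones rise slightly. Separately fitted models don't enforce that balance, so check the summed predictions and normalise present and future alike before counting increases.

Next, consider whether the stable phyla contradict those changes. They needn't, because each phylum contains organisms with different preferences, whose gains and losses can cancel. Single linkage could add some averaging by chaining distinct short V5 sequences into one OTU. However, retaining thousands of clusters from 60,000 sequences argues against wholesale collapse, and chaining would have to cross phyla extensively to manufacture their stability. A look at the diameter and taxonomy of the largest clusters should be enough.

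The 100-read filter sets the scope of the result. It removes many errors along with rare organisms, including some that might flourish in future conditions. Those could be numerous, so your percentage applies to the retained OTUs, although their exclusion doesn't invalidate the models for the rest.

You could claim that, under the specified scenarios and assuming today's spatial relationships hold over time, about 60% of the modelled, reasonably common OTUs are projected to increase in relative abundance, with composition shifting mainly within phyla. Give the sizes of the changes, since a bare majority could include many negligible ones, and show the figure for well-predicted OTUs at sites within the training range. That supports a forecast of community reshuffling, but not of more bacteria, greater total richness or unchanged soil function.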